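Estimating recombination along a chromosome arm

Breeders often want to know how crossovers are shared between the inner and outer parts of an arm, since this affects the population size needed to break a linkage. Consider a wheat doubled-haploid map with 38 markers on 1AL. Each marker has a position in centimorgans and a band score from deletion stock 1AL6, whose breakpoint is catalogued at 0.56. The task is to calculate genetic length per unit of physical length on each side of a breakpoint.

The calculation needs a trustworthy boundary, which 1AL6 cannot supply. This stock retains some distal markers, and counting them as proximal credits distal crossovers to the inner arm. How often this happens is not established.

Rescore the markers on 1AL1 (0.17) and 1AL3 (0.61), and verify that every loss in 1AL3 recurs in 1AL1. Markers absent from both are distal to 0.61. Locate that boundary on the linkage map between the outermost marker present in 1AL3 and the innermost one absent. Then divide the proximal genetic length by 0.61 and the distal length by 0.39.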